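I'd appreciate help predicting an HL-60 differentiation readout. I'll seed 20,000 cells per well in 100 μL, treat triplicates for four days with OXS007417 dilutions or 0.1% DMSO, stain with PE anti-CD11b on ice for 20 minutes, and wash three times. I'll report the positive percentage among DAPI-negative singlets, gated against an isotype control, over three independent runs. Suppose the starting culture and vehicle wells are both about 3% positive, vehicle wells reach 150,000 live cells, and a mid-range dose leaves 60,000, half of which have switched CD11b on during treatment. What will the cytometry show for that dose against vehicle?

Cytometry reports the fraction of surviving cells that stain, so with fewer cells in the treated wells it is worth asking whether losing negatives could explain a rise. Each well starts with about 600 positive cells, which is 3% of 20,000. Even if these multiplied at the full vehicle rate of 7.5-fold and none died, they would number 4,500, or only 7.5% of the 60,000 treated cells. Reaching half would take a roughly fiftyfold expansion in four days, far beyond HL-60 growth. Enrichment is therefore much too small to account for the 30,000 cells that switched on, and the lower total fits the slowing of division that accompanies differentiation.

Those newly positive cells give 50%, and the originally positive cells and their descendants add a few points at most. You should see a clear shift or second population in the PE channel, with roughly 50–55% of live singlets CD11b-positive against about 3% in vehicle, a rise of around seventeenfold that reflects real induction.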